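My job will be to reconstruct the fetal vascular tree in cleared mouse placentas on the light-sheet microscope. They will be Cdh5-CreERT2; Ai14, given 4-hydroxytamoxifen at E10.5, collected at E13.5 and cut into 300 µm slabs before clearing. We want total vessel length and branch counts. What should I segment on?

Light penetration is the obvious worry, but cleared slabs this thin should be manageable.

I'm tempted to use tdTomato, which would mean accepting everything bright as one cell type. Yet lineages share markers, and validation only excludes those it examined. I remember that standard dendritic cell markers also capture precursors in marrow cultures, so the sorted mixture misrepresents what dendritic cells do.

My equivalent would be trophoblast around maternal blood. The software could merge two circulations, adding length and inventing branches.

At E12.5, this pulse marks sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, probably reflecting Cdh5 expression there, along with fetal endothelium and about 70% of hematopoietic progenitors. Between them lies unlabeled MCT4-positive layer II, which my light sheet may not resolve. I suspect the same a day later, but need to look. I'll keep thin sections for confocal imaging of tdTomato with both MCT1 and MCT4, and check the maternal side of the MCT4 band for red. For the reconstruction, I'll stain Endomucin in far red, confirm that it reaches the slab's center, and segment on that channel.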